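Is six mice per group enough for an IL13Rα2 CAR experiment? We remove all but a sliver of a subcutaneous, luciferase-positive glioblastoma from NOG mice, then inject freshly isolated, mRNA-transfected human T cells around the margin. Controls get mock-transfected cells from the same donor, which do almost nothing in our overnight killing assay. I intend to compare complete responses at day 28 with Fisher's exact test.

Probably not with that endpoint. Despite poor killing in culture, unexpanded mock cells injected there can cure roughly 80–100% of mice, leaving little for your CAR to improve. Make days 2–8 your primary comparison, before control regression is expected. Take a postoperative baseline, image every other day, and compare the change in log signal between arms. Consider a five-day expansion too, which may cut control cures to about half. Evidence is sparse, so use a pilot to estimate variability and check that the window holds for fresh cells or one dose.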